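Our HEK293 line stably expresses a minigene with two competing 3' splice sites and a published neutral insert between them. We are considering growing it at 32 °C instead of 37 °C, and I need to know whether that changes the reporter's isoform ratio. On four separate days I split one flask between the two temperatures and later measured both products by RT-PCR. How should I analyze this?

Most people would start with a paired t test, and that is right here. Calculate distal / (distal + proximal) for each culture, pair by day, and report the mean difference with its confidence interval.

A "neutral" insert becomes a problem when it defines zero for other inserts, because it may conceal an intronic suppressor. That calls for motif screening and several unrelated controls. Your cultures all carry the same construct, so any activity of its insert is simply part of the reporter you are asking about. The 37 °C culture is your proper control.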